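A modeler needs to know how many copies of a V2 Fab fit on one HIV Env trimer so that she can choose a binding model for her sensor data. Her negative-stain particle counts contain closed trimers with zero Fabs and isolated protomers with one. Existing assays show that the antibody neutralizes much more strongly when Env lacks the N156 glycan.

Bound trimers number roughly total trimers × accessible fraction × occupancy of accessible trimers. If neighboring protomers block the epitope, that fraction approaches zero, although free protomers still bind. Her counts therefore establish neither capacity nor destruction.

N156 stabilizes the apex, so stronger neutralization without it suggests raising the fraction of assembled, occluded-open trimers. She should make an otherwise stabilized N156Q trimer retaining N160. Such mutations can impair PGT145 binding and folding, so she must check binding before PGT145 purification and integrity by EM before adding Fab. Evidence is limited, so she should recount beside the parent and model each separately.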